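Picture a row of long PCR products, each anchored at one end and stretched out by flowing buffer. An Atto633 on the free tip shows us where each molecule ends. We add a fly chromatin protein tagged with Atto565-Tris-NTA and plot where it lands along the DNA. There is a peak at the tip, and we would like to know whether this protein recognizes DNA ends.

But remember what else sits there. Atto633 reportedly attracts that protein label, so your marker could create the peak. Subtracting surface background misses this, and bleaching leaves the dye's remains in place. Instead, build a unique restriction site about six bases from the labeled primer's 5′ end, choosing an enzyme that preserves the end type. Map the tips, cut, wash, exclude any still glowing, and only then add protein. The evidence is just qualitative, so compare cut and uncut DNA yourself, with labeled protein and with label alone.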